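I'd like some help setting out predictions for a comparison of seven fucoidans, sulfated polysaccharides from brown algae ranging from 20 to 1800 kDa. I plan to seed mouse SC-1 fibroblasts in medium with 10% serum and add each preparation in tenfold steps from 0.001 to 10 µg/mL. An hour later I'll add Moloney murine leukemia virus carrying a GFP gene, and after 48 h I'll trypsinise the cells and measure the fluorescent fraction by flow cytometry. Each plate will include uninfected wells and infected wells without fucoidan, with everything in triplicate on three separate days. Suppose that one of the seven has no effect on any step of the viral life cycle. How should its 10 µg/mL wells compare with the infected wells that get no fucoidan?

Your two sets of wells share cells, inoculum and timing, so what matters is whether fucoidan changes the fluorescent fraction by some route other than infection.

Host-cell damage is the obvious candidate. Because you measure a fraction, losing infected and uninfected cells equally would change little. Slower division could matter, since Moloney virus needs mitosis to integrate, but a sizeable drop would require substantial growth inhibition. Fucoidans are generally well tolerated at 10 µg/mL in 10% serum, with toxicity usually requiring roughly tens to hundreds of times more. That makes this an unlikely explanation, and your cell counts and scatter plots should reveal a gross exception.

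Optical interference is also unlikely. Even a slightly pigmented preparation is dilute and mostly removed at harvest, and it would have to move cells across the gate separating bright GFP from background.

I'd expect the inactive preparation's 10 µg/mL wells to have essentially the same GFP-positive fraction as the infected wells without fucoidan, about 100% of control within replicate scatter, with a flat response across the dilutions. A clear, dose-dependent fall with another preparation can reasonably be read as inhibition of infection.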